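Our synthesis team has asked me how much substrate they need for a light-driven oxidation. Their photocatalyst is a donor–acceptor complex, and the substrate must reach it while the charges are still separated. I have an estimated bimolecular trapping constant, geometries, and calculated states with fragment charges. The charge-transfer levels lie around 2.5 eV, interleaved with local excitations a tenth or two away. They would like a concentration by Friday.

The usual route is to get the lifetime from a two-state fragment charge difference coupling to the ground state, and here that could make it far too short. Nearby excitations contaminate the off-diagonal charge element, and the formula multiplies the error by the whole 2.5 eV. Even a fairly pure state can have its recombination coupling overstated 30- to 100-fold. Sensible separation couplings would not reassure me, since those rise or fall only about threefold at most.

The trapped fraction is k_trap[S]/(k_trap[S] + k_rec), so the concentration I recommend scales with the recombination coupling squared. I could ask for a thousand to ten thousand times too much substrate, or dismiss a workable catalyst.

I will start with states from an optimally tuned range-separated functional. Then comes the essential part, which is forming one donor-minus-acceptor charge matrix that contains the ground state along with all low-lying charge-transfer and local states, bright or dark. Diagonalizing it lets me collect neutral vectors, with eigenvalues near 0, and charge-transfer vectors, near ±2. I will carry the adiabatic Hamiltonian into this basis, rediagonalize each block separately, and take the couplings from between blocks. I will repeat with higher states until recombination holds steady.

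Next I need driving forces at relaxed geometries with state-specific solvation, because linear response can understabilize separated charges. After confirming weak coupling and localized states, I will compute each channel's Marcus–Levich–Jortner rate and build a kinetic scheme with internal conversion and trapping. If one effective decay rate describes it, 90% capture requires [S] = 9k_rec/k_trap.

Experience elsewhere is mixed, and our catalyst may escape the problem, so I will run both coupling treatments and apply no blanket correction. I will also request a measured lifetime. Inverted-region rates are so sensitive to driving force and reorganization energy that Friday's answer should be a range.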